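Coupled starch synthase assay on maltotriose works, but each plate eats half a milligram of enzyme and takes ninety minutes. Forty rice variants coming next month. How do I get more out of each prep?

I'd switch primer first, then shrink the assay. Maltotriose is a poor acceptor for most starch synthases, so you're probably compensating with enzyme and time.

1. Compare primers on wild type. Try glycogen and amylopectin at 1 to 5 mg/mL and maltohexaose or maltoheptaose at 5 to 10 mM, each across an enzyme dilution series. If the project needs maltotriose, titrate it towards 100 mM instead.

2. Check the other conditions. Compare 1 and 3 mM ADP-glucose, starting around pH 8 and 30 °C. Add 0.1 mg/mL BSA to protect dilute enzyme, and try 37 °C if the traces stay linear.

3. Reduce the volume. Half-area plates at 50 µL or 384-well plates at 30 to 40 µL save at least fourfold per well over 200 µL. Spin out bubbles and recalibrate with ADP for the new path length.

4. Read initial slopes for 15 to 20 minutes, using the least enzyme that gives about five times the blank rate. Confirm that doubling the coupling enzymes leaves the slope unchanged.

5. If that is still too costly, use a luminescent endpoint assay such as ADP-Glo in 5 to 10 µL reactions. It is far more sensitive, but check the background from your ADP-glucose first.

Screen all forty in duplicate at two enzyme concentrations, with wild type and no-primer and no-enzyme controls on each plate. Save full kinetics for the interesting ones, and include a subsaturating primer condition if you're looking for binding defects. Flash-freeze each prep in single-use aliquots with 10% glycerol so that it covers the follow-up too.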